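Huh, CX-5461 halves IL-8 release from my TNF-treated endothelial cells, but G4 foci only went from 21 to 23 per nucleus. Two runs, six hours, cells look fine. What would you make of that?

My best bet is that the IL-8 drop has little to do with a global change in G4s. Going from 21 to 23 foci in two runs is well within ordinary staining variation, although counts could easily miss stabilization at a few promoters.

CX-5461 also inhibits Pol I transcription and poisons topoisomerase II. The resulting nucleolar stress and p53 response can dampen inflammatory output, and cells can look perfectly healthy at six hours. Next I'd consider a general fall in protein synthesis or secretion, and only then a local or transient G4 effect.

The quickest way to narrow it down is to measure CXCL8 mRNA alongside IL-8 in the medium and lysate. Lower mRNA points to signaling, transcription or message stability. Normal mRNA with less total protein suggests translation, while IL-8 accumulating inside suggests secretion. Add CCL2 or ICAM1 to see how selective the effect is, and normalize to cell number.

For the next run, I'd try vehicle and 0.1, 0.3 and 1 µM drug, plus your current dose, with and without TNF, collecting RNA at two and six hours. Measure 47S pre-rRNA for Pol I inhibition, stain for p53 and γH2AX, and check nuclear p65 about 30 minutes after TNF. If p65 entry is blocked, the effect lies upstream of the promoter.

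Stain for G4s in that run too, and judge stabilization from drug versus vehicle without TNF. In macrophages, LPS given with or before pyridostatin can prevent the rise in G4 signal. TNF and CX-5461 may not behave that way, but a rise with drug alone would show that it stabilizes G4s in your cells, without proving that this lowers IL-8.

Include BMH-21 at about 1 µM as a Pol I inhibitor that causes little DNA damage, and pyridostatin at 5 to 10 µM as an unrelated G4 ligand. If only BMH-21 reproduces the drop, follow up nucleolar stress. If only pyridostatin does, BG4 ChIP or CUT&Tag becomes worthwhile. If neither does, try etoposide to test the topoisomerase route. Pyridostatin without TNF also tells you whether your staining can detect an increase at all.

CX-5461 dissolves poorly at neutral pH, so make the stock in 50 mM monosodium phosphate at about pH 4.5 and match the vehicle.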